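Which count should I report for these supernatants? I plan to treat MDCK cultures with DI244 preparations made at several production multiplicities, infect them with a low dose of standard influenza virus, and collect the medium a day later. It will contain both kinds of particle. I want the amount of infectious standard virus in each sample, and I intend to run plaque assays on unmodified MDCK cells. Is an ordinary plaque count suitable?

Yes. Plaque titers mislead when DI batches are counted on cells supplying PB2 and that count is taken as antiviral potency, since batches made at very low multiplicity titer normally but suppress weakly. Your assay cells are unmodified and supply no PB2. Defective particles cannot form plaques on them, with or without the DI segment, so the plaques represent standard virus. Make serial dilutions, choose wells with well-separated plaques, and divide the count by the dilution and the inoculum volume in milliliters. Report that as plaque-forming units per milliliter.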